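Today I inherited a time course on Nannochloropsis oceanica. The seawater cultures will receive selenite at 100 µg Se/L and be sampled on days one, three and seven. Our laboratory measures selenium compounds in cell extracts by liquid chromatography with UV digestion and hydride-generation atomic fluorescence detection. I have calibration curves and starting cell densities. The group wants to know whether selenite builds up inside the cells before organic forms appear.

A quick harvest could show an early internal selenite pool that was really outside the cells. Fluorescence detection cannot tell where selenite sat before extraction, and on day one, when the cells may hold little selenium, carryover could dominate. I would then mistake contamination for slow conversion.

I need to remove both the medium between cells and the selenite clinging to them. Repeated saline washes handle the first but can miss the second. Phosphate takes off more, probably through competition at the surface, and leaves organic species mostly intact. Filtering would be convenient, but glass fiber can leave several times as much selenite, so I will use the centrifuge.

My wash will be 25 mM sodium phosphate, 0.6 M NaCl and 2.4 mM NaHCO₃ at pH 7.5, kept on ice. It gets no calcium or magnesium, since they can precipitate the phosphate. At each sampling I will collect cells at 5,700 × g for 20 minutes, resuspend them in wash in a 5 mL tube, spin at 3,800 × g for 10 minutes and remove the liquid. All spins stay at 4 °C. After two more identical washes, the pellet goes directly into liquid nitrogen.

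I cannot assume these settings suit young Nannochloropsis cultures, because support for them is limited and comes from stationary-phase cells. Beforehand, I will pool spare dosed culture and give portions one, two or three washes, with or without phosphate. I will read selenite and organic selenium per cell from the extracts and check the selenite peak by standard addition. Testing the last saline rinse would miss anything still attached.

I want selenite to flatten out with the organic signals unchanged. If it has not flattened, I will test an extra wash. If the organic signals decline, I will suspect leaking or lost cells and revisit salinity or spin force. My plot will say "putative, wash-resistant selenite," since retention time and washing cannot settle identity or location.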